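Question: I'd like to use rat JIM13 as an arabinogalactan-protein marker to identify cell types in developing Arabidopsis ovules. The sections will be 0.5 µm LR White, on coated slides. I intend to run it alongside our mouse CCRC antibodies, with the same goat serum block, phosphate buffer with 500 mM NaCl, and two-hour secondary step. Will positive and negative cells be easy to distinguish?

Best answer: Perhaps not. You're relying on a highly concentrated buffer component being innocent because it causes no trouble with other reagents. When there is that much of something, small chemical effects add up, and they may appear only with certain partners. Microbiologists find that strong phosphate, harmless alone in mildly acidic broth, can make organic acids far more inhibitory to bacteria, possibly through ionic strength.

For you, the risky pairing is half-molar salt with an LM or JIM antibody. Binding can become inconsistent, probably because the salt weakens it, so positive cells could be scored as negative. This rests on practical observation, and individual antibodies may cope.

Put JIM13 on its own slides and use 100 mM NaCl in 10 mM potassium phosphate, pH 7.2, for the washes. Dilute the secondary in that as well, since the bound primary will sit there for two hours. CCRC stays at 500 mM. If JIM13 is weak beside good CCRC labeling, try adjacent sections at both concentrations before ordering another secondary.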